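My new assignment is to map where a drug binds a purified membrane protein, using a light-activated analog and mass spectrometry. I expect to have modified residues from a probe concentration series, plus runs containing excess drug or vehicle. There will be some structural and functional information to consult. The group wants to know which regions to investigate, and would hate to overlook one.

Each signal will come from the analog reacting with a nearby residue. I will see the drug itself only indirectly, when it reduces that reaction. An unchanged signal therefore leaves room for a drug site.

The example I have in mind is detergent-solubilized HCN1, where AziPm marks S6 beside a probable propofol pocket and excess propofol makes no clear difference. That mark may be incidental sticking, but a strict competition filter would still lose a useful lead. I cannot tell from this single case how often it happens in other proteins, so I will allow for it in mine.

I need a table of all repeatable adducts, with coverage gaps labeled untested. I will start with those that appear at low probe levels, saturate and decline with drug, lowering any whose domain is unnecessary for the response. The ones that do not decline will stay as unresolved candidates. I will take those into mutagenesis whenever independent structural or functional evidence supports a neighboring pocket, allowing one or two turns of helix.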